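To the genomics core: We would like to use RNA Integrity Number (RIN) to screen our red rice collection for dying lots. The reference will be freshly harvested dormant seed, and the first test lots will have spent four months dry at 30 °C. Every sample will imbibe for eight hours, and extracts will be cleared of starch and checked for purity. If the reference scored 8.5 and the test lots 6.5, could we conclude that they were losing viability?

Reply: Starch contamination is the usual worry with grain RNA, but your cleanup and purity check cover that. What catches my attention is that reference and test material reach the same assay by different routes. Molecules in a living sample can reflect conditions that ended well before sampling. Recently diluted bacteria, for example, may retain proteins from their overnight culture, so that an inherited difference gets mistaken for present regulation.

Your counterpart to that overnight culture is four months of warmth. You would be reading RIN as a statement about present health when it may record storage, and could throw away perfectly good seed.

Red rice afterripened in this way loses about two RIN units while remaining fully germinable. RNA damage probably contributes, as may the breakdown of stored transcripts in preparation for germination. Eight hours in water will not close the gap, and neither will eight days at 10 °C. A score of 6.5 therefore would not establish declining viability. Please add a reference with matching storage and confirmed full germination, extract it alongside the test lots, and germinate a sample before discarding anything. The estimate rests on one genotype, so measure the gap afresh for your accessions.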